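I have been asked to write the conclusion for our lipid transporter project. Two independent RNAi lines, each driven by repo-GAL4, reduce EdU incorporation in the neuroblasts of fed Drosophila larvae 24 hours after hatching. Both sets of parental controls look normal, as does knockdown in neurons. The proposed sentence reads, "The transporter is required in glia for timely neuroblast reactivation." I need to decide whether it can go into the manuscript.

Keep the sentence as written. I would need to count labeled cells by subtype if we were crediting one kind of glia, because a driver can reach beyond its conventional label. At this age, for instance, the "subperineurial" driver moody-GAL4 also labels many neuropil glia in the brain. But we used a general glial driver, and our sentence says only "in glia." It holds whichever subtypes are responsible. The independent RNAi lines and parental controls give it the usual support, so I will approve it and move on to the figure.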